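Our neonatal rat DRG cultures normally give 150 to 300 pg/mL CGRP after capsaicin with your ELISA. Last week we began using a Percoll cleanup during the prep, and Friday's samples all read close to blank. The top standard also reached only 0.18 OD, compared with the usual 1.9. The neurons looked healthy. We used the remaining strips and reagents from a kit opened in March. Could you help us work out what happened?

The assay almost certainly failed, most likely because a reagent in the opened kit has deteriorated. Your standards never met the Percoll, so it can't explain their tenfold drop, and that loss of signal could easily put your usual samples near blank.

My first suspect is the enzyme conjugate or detection antibody, especially if stored diluted or reconstituted. Next is deteriorated substrate, followed by strips that took up moisture. A degraded standard alone wouldn't explain the blank samples. Also check Friday's run for a missed reagent, wrong dilution or incorrect wavelength, and for azide in any homemade buffer, since it inhibits common detection enzymes.

The quickest check is to mix a little working conjugate with substrate, which should give obvious color within minutes. If it doesn't, repeat with fresh substrate. Color then points to the old substrate, while no color points to the conjugate. If the first test works, suspect the strips, any separate detection antibody or a procedural slip.

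Either way, I'd retire the March kit and run a fresh standard curve with a new one before committing samples. Once the top standard is back near 1.9, rerun Friday's supernatants in duplicate, alongside an older positive sample if you have one. Keep them at -80°C meanwhile and avoid repeated thawing. If the new kit also fails, check the reader and washer, and send us the lot numbers and raw ODs.

Percoll only needs investigating if the samples stay low against a good curve. In that case, split one prep with and without cleanup, plate equal neuron numbers, and compare basal, capsaicin and 50 mM KCl release. Gradients can lose small CGRP neurons, so low release with both stimuli would justify a CGRP stain, while a normal KCl response would point to the capsaicin stock or TRPV1 responsiveness.

For future plates, freeze single-use aliquots of pooled positive supernatant so you can immediately separate assay trouble from culture trouble.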